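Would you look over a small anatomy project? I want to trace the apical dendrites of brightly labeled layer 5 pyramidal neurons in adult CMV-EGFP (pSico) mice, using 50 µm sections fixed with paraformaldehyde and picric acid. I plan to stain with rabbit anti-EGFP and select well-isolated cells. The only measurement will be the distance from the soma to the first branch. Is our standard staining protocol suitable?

Yes, it is. Routine staining of this tissue misleads when you score astrocytes, which stay faint unless the sections are heated first. You are measuring only bright neurons, which already stain strongly, and you will draw no conclusion about which cell types express the reporter.

Block as usual, apply anti-EGFP at 1:1,000 for 12 hours at 4°C, wash, and add fluorescent secondary overnight at 4°C. Wash, mount and collect confocal stacks. Leave the sections unheated, and trace the cells whose dendrites remain within the section as far as the first branch.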